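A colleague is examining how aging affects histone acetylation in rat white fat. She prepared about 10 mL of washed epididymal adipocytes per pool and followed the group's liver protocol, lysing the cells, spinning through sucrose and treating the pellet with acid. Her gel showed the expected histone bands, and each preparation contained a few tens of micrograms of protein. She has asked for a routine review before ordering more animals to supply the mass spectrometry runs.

Collecting nuclei before extraction is standard for liver, but in adipocytes it can leave half or more of the histone behind. Her gel cannot reveal this, because it displays only what was retained. Before ordering animals, she should try breaking the cells in the acid itself.

Liver cells are rich in cytoplasmic protein, which makes purifying their nuclei worthwhile. White fat cells have only a thin rim of cytoplasm around an oil droplet. Acid precipitates most of their nonbasic protein, and the oil separates readily afterwards, so the extract should still be mainly histone.

I recommend the following for her next pool:

1. Withdraw the wash medium and add 0.33 M (0.66 N) sulfuric acid. One volume per volume of packed cells is a starting guess. To find the working strength, multiply 0.33 M by the acid volume and divide by the combined volume of acid and leftover water. The fat does not count.
2. Dounce straight away, using five strokes.
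3. Bring the oil to the surface at 250 × g for 10 minutes and remove it.
4. Save everything beneath the oil. Resuspend the solids in the liquid and transfer both, as discarding either risks losing histone.
5. Extract on a slow rotator at 4°C for 2 hours.
6. Ultracentrifuge at 100,000 × g for an hour at 4°C, then precipitate the cleared liquid with 25% trichloroacetic acid. A slower spin would need validation.

This advice is extrapolated from limited experience with human cells, and a better nuclear preparation might narrow the difference. She should divide one pool between the two routes, reserving some whole cells, and blot for H3 and H2B with every lane representing the same number of cells. An extract that retains virtually all the H3 and about 70% or more of the H2B leaves little recovery to gain.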